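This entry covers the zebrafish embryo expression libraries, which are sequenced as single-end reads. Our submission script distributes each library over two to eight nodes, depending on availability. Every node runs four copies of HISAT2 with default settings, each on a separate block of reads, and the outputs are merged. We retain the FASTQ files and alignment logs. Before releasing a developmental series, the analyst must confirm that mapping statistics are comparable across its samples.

1. **Record the number of aligner processes for each library.** Two to eight nodes means 8 to 32 processes here. Each learns splice sites from its own earlier reads. Learned sites seem chiefly to expose extra placements, so smaller blocks leave some multimapped reads labelled unique.

2. **Fix one layout for the series.** Prefer a few multithreaded processes, such as one per socket. Otherwise, node availability can create differences between samples that resemble differences between embryonic stages.

3. **Align a typical library whole, in 8 blocks and in 32 blocks.** Adjust these extremes if your layout differs. Both ends need measuring because the effect is not linear: four times as many processes can be expected to give less than twice the shift.

4. **Compare unique reads and secondary alignments.** This is the essential check. Count primary mapped records tagged `NH:i:1` for the first, and use `samtools view -c -f 256` for the second. Express each change as 100 × (merged − unsplit) / unsplit. Alignment rate conceals the effect, because a read that loses an alternative placement remains aligned.

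5. **Check locations and mismatches.** Join unique reads across runs by name, adding mate for any paired libraries, and count changes of chromosome or position. Compare mismatch rates as well. Under 1% of unique reads may relocate, and mismatches may edge upward, so never report a higher unique count as better mapping.

6. **Follow up reversed or much larger shifts.** For single-end reads, anticipate up to about 1% more unique reads and a few percent fewer secondary alignments. Paired-end shifts are roughly two to three times as large. These guides have a narrow basis in human data and may vary with depth, read length and annotation.

7. **Repeat the check after changing settings.** Giving both runs `--no-temp-splicesite` and the same junction list ought to eliminate the cause, but neither this fix nor the mechanism has been directly verified.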